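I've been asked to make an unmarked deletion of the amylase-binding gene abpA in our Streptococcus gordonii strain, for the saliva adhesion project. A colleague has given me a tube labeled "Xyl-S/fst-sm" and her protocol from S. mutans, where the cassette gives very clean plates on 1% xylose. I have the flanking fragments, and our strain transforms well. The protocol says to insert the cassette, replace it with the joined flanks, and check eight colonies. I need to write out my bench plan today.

Eight colonies will be enough only if xylose stops nearly every cell that keeps the cassette. Her plates can't tell me that for my species. The repressor variants XylR(A7S) and XylR(A7T) behave alike in S. mutans, yet in S. gordonii A7T selects roughly a thousandfold and A7S hardly at all. The label doesn't say which I have. That difference rests on one strain and its cause is unknown, so I'll measure selection in ours.

1. I'll sequence the repressor, promoter, ribosome binding site and fst-sm, since working cassettes can pick up mutations during construction. I'll read XylR residue 7 first.

2. I'll start with A7T, requesting it if necessary, and run any other variant alongside it.

3. I'll check our genome and any plasmids for a matching antitoxin, which could cancel the selection.

4. I'll insert the cassette at abpA and, before any replacement, plate dilutions of several clones with and without 1% xylose. The fold reduction R is CFU/mL without xylose divided by CFU/mL with it. I want at least 1,000. I also want normal uninduced growth, because leaky expression favors suppressors.

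5. If R is near one, I'll change the variant. Testing a second locus will help me separate a host problem from a site problem.

6. I'll size the screen from R. With replacement frequency f, the correct fraction is about p = f/(f + 1/R), and ln(0.05)/ln(1 − p) colonies give a 95% chance of a hit. Assuming f = 0.001, I need five colonies at R = 1,000, but about 3,000 with no selection.

7. I'll run the replacement beside a no-DNA control, confirm marker loss and sequence the edit. Then I'll complement the deletion before attributing any adhesion defect to abpA.

Today's first job is sending that tube for sequencing.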